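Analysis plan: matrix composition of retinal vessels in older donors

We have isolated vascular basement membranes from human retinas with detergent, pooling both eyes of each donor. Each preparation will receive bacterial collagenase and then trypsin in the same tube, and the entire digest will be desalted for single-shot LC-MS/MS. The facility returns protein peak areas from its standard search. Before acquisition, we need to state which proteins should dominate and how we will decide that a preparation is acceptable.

**Expected result.** Collagen IV should be a leading component, at roughly an eighth to a fifth of matrix peak area. The combined laminins may exceed it, while nidogen 1 should contribute only a few percent.

Collagenase cuts the triple helix into fragments that a tryptic search misses, which might suggest placing collagen IV beside nidogen. That forecast would be about three- to fivefold too low. The collagenase-resistant NC1 domains stay in our digest and probably supply intense tryptic peptides, although this explanation is untested.

**Processing.**

1. We will suspend each donor's washed membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C.
2. We will reduce, alkylate and digest overnight with trypsin. Because neither enzyme dissolves the membranes alone, we will then confirm complete solubilization by centrifugation and microscopy.
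3. We will desalt the whole digest and inject 2 µg in triplicate.
4. We will search with trypsin specificity and quantify peptide peak areas.
5. We will exclude cellular contaminants, whose contribution varies widely, and calculate each share as 100 × protein area / total matrix protein area. Both chains and family totals will be reported.

**Acceptance.** Collagen IV should be prominent, its α1:α2 ratio should be near 2:1, and laminin α5, β2 and γ1 should be broadly similar. Our replicates will set the tolerances. Weak collagen IV will prompt inspection of solubilization and NC1 peptide signals, but low sequence coverage alone will not fail a sample. Missing collagen IV α5 or scarce collagen I α2 will not be taken as evidence of unusual trimers.

**Interpretation.** The expected range rests on limited evidence and will serve only as a guide. Without absolute standards, we will report signal shares, which may understate true collagen content.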